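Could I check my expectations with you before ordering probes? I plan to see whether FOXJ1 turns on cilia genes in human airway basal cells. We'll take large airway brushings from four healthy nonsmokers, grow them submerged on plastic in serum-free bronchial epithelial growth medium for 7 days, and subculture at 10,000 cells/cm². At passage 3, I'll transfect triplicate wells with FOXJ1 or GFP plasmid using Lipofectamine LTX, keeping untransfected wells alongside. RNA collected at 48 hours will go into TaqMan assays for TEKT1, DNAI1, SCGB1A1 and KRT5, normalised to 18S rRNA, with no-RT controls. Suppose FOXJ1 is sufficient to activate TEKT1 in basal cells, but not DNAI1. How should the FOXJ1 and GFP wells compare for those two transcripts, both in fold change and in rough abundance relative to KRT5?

The obvious expectation is that TEKT1 rises well above the GFP wells while DNAI1 stays put. Basal cells barely express either, so TEKT1 could climb roughly tenfold or more, though the exact ratio will be unstable with a baseline near the detection limit. Only a fraction of cells will take up plasmid, whereas nearly all make abundant KRT5.

Could leftover cells from the brushing supply that signal instead? They would have to persist in appreciable numbers and respond to FOXJ1, since the GFP wells share the same starting population. Ciliated cells don't divide, secretory cells are lost or dedifferentiate in submerged culture, and this serum-free medium disfavours the few fibroblasts a brush collects. By passage 3 you should have essentially basal cells, with high KRT5 and negligible SCGB1A1.

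So the expectation holds. TEKT1 should show a large fold increase yet remain far below KRT5, at a rough guess a hundredth of its level or less. DNAI1 should stay near onefold, or be undetectable in both groups, several orders of magnitude below KRT5.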